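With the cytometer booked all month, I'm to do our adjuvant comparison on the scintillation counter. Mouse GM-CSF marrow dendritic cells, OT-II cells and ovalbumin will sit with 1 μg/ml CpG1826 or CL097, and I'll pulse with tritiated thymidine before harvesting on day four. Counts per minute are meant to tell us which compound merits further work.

Ranking by thymidine uptake would be routine, but it could cost us CpG, which works in mice. Both agonists suppress proliferation in this co-culture, whichever instrument reads it.

I'll split every condition, including ovalbumin alone, among solvent, 40 μM L-NMMA, 10 μM indomethacin and both, then compare counts within each treatment. The two together restore the most proliferation. That won't prove that nitric oxide and prostaglandin synthesis must both be blocked, as the L-NMMA dose may be insufficient. I'll present all four treatments and choose from day-eleven splenic OT-II numbers in mice immunised without inhibitors.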